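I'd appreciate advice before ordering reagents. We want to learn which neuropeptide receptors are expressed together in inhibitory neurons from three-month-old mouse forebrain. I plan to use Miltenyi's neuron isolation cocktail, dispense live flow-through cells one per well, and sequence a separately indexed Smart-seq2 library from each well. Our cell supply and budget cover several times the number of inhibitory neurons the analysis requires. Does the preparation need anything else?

Your preparation is fine as planned. Depending on the lab, this cocktail gives highly enriched neurons or leaves many endothelial cells or oligodendrocytes. That causes trouble when the whole fraction is lysed together, because their transcripts get credited to neurons. You are making a library from each cell and have neurons to spare, so an unwanted cell only costs you a well.

Run the cocktail according to its instructions, gate on live singlets, and spread each mouse across several plates. After sequencing, discard poor libraries and cluster the rest.

Check your own fraction's composition during annotation. Identify neurons by Map2 and Snap25, endothelium by Cldn5 and Pecam1, oligodendrocyte-lineage cells by Olig2, pericytes by Kcnj8, and other glia by Aif1 or Gfap. Remove the non-neuronal clusters and wells that look like doublets. Then select the inhibitory neurons using Gad1 and Gad2, and tabulate receptor combinations for each animal.

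Additional CD31 or O4 depletion would only remove cells that you can already exclude on the computer. Order the standard kit and go ahead.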